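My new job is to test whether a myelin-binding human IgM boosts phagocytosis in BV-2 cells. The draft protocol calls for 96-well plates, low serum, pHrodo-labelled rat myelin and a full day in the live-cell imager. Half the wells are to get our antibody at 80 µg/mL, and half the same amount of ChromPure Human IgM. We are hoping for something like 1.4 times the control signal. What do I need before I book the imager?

First I need to know what 1.4 would mean. This control lowers the myelin signal in just these conditions. If it fell to 70% of basal, an antibody that did nothing would give 1/0.7, which is roughly the number we are hoping for. With only two groups, I could not tell that apart from real stimulation.

So I will split every plate three ways, giving the third group cells, myelin and matched buffer alone. That vehicle group tells me whether uptake rose. The isotype stays, because I also need to know whether a rise is particular to our antibody.

I will take images at two-hour intervals and integrate the background-subtracted signal over 24 hours. Each of three independent runs will supply its own antibody/vehicle, antibody/isotype and isotype/vehicle ratios, and I will report all three with confidence intervals derived from their logs.

I am redrawing the plate map now. I will write "specifically boosts uptake" only if the intervals for both antibody/vehicle and antibody/isotype clear 1.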